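When does a method invent diversity? In PCR of two splice variants, a long strand can anneal to a short one, leaving a loop of unpaired DNA. Such hybrids can form two additional gel bands, easily recorded as undiscovered variants.

In electrospray analysis of bacterial surfactants, molecules with a single rhamnose can give faint signals for versions with two, probably by capturing sugar released in the source. The chemistry is unrelated, but both catalogues grow because the procedure makes new forms from real ones.

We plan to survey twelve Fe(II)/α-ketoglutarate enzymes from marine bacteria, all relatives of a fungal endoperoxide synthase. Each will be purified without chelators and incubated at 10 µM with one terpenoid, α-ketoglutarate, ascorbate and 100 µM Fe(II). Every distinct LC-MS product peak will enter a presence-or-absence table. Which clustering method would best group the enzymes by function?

Clustering assumes that each peak belongs to an enzyme, yet these products linger in a mixture capable of changing them.

| Case | Real form | Altering condition | False entry |
|---|---|---|---|
| PCR | Two variants | Reannealing | Hybrid bands |
| Electrospray | One-sugar surfactant | Probably source reactions | Two-sugar ion |
| Our survey | Endoperoxide | Probably free Fe(II) | Equal-mass isomer |

The iron effect is known from one fungal enzyme, so it remains a suspicion for these bacteria. If it occurs, endoperoxide formation will be underreported and invented activities will shape the clusters. Requiring separate chromatographic peaks, which helps with surfactants, would not exclude a real isomer.

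Settle the assay before the statistics. Run all twelve without added iron, drawing on their copurified metal, and reserve 100 µM Fe(II) for a matched comparison set. Flag any peak that supplants another of the same mass on supplementation. Retest inactive proteins with up to one equivalent of iron before scoring them. Then build the table from the reactions without excess iron, and cluster it hierarchically by Jaccard distance.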